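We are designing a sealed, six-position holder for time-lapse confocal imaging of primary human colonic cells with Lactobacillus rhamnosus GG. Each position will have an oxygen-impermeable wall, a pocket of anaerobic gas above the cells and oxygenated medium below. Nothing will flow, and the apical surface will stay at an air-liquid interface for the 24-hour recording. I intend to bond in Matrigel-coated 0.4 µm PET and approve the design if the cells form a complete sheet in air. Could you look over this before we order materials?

Build the holder around 8 µm PET with a thin collagen I film anchored under the Matrigel. Your design recreates the conditions in which colonic sheets on 0.4 µm PET inserts fail. They look complete in air, become patchy under anaerobic gas, and are largely dead or gone after a day with your probiotic. Your approval test would miss that.

1. Give the membrane (100,000 pores/cm²) 5 minutes of plasma and an hour in 5% aqueous 3-aminopropyltriethoxysilane.
2. Wash it, apply 1% glutaraldehyde for 30 minutes, and air-dry.
3. In a 12 mm mold, gel 200 µL of neutralized 1 mg/mL collagen I on it for 30 minutes at 37 °C.
4. Unmold, dry at 40 °C for at least 5 hours, and rinse with water.
5. Mount, disinfect, rinse, and coat with 1% Matrigel.

Don't omit the film, because cells won't reach confluence on 8 µm PET without it. With it, the sheet stays intact for the day you need. Order the 8 µm material and size the positions for the film.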